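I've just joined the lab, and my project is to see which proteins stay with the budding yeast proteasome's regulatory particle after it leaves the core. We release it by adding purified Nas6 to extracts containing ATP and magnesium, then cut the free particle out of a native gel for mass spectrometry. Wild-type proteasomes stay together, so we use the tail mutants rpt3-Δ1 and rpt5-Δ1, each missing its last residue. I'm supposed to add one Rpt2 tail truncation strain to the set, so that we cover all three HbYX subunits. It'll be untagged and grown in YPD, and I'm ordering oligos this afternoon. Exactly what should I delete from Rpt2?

The tempting move is to copy the other strains and remove one residue. But my sample exists only if the regulatory particle actually comes off, so I need to trace it through. It assembles in the cell, sits on the core in an extract where ATP and magnesium stabilise the contact, meets Nas6, and runs on the gel. Anything still attached stays in the upper bands, which I throw away. An allele that is too mild would behave like wild type and leave me almost nothing to cut.

Would one residue be enough? Yeast Rpt2 ends in Leu-Tyr-Leu. An HbYX tail docks through its terminal carboxylate and the hydrophobic and tyrosine side chains just before it. Removing the last leucine shifts the carboxylate but leaves both side chains available. That evidently weakens Rpt3 and Rpt5 enough, but the tails occupy different pockets and need not contribute equally to holding the particles together. Impairing gate opening is also different from loosening the interface enough for Nas6. Removing all three residues eliminates the motif's contacts, and takes no more work.

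Could that be too severe? These residues lie at the end of a flexible tail beyond the ATPase fold, so I don't expect to disturb folding or nucleotide binding, and five other tails remain to support growth in YPD. Some particle may be free before Nas6 arrives, but that applies to the existing mutants too. Unequal deletions would matter if I were ranking the tails, whereas I am identifying proteins on released particles. With no tag, nothing will extend the new terminus.

I'll delete the last three codons of RPT2, encoding Leu-Tyr-Leu, and keep the stop codon, making rpt2-Δ3. A single-residue deletion risks leaving the proteasome resistant to Nas6. I'm confident this removes the HbYX contact, and moderately confident it will give enough release.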